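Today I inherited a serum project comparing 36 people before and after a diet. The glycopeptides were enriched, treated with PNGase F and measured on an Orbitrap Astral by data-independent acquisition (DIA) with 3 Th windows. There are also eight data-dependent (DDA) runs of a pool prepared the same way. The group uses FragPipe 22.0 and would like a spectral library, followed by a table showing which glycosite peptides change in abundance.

Data like these arise when an enzyme releases the N-glycans and converts each formerly occupied asparagine to aspartate. The instrument sees peptides carrying a 0.984 Da deamidation.

Will the library hold them? With intact glycopeptides I would worry, because the default glyco-N-DIA workflow in this version exports only modifications with UniMod identifiers. Nearly half the identifications can go missing, extra runs cannot restore them, and depth is better sought by searching the DIA files directly in Byonic. But these samples received PNGase F. No N-glycan has to be exported, and deamidation is a standard UniMod entry, so the ordinary library route is right.

I will search the eight DDA files with variable asparagine deamidation, filter to a 1% false discovery rate and build the library. Then I will quantify the DIA files, keep sites in the N-glycosylation motif and compare each person's two visits, correcting for multiple testing. As always, spontaneous deamidation can imitate a released site, so important hits deserve a control without enzyme.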